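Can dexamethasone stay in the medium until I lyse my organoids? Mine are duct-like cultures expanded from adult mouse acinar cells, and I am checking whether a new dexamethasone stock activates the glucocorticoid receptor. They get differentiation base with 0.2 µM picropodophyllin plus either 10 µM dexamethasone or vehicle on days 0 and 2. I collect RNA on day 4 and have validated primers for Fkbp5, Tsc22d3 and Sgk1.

Yes, leave it in until lysis. Removal matters when these organoids are carried on to day 8 to regain digestive enzyme expression. In that setting, dexamethasone and picropodophyllin help for the first four days and then dampen the rise in acinar enzymes, so both must come out. Your experiment ends on day 4, before that stage begins, and your readout is the response to the steroid itself. An early washout would only let that signal fade.

Keep both feeds as written and match the solvent across wells. If you have a trusted dexamethasone stock, include it as a positive control. Lyse replicate wells from every condition at the same time, and use a reference gene that is stable under treatment.

For each target, subtract the reference Ct to obtain ΔCt, then calculate induction as 2^(ΔCt of vehicle − ΔCt of dexamethasone). Increased Fkbp5, Tsc22d3 and Sgk1, comparable to the positive control, indicate an active stock. That result does not measure acinar maturity, but it answers the question you are asking.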